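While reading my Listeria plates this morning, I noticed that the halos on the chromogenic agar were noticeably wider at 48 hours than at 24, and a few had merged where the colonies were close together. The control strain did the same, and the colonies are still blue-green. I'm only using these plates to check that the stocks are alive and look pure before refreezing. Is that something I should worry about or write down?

No, that's normal. The halo comes from phospholipase that keeps diffusing into the agar, so it widens with time and merges where colonies are close. Your control doing the same is reassuring, and the blue-green colour is as expected.

If the colonies look uniform, go ahead and refreeze. A routine line such as "viable, appears pure, typical colonies at 48 hours, control satisfactory" is plenty.

Judge purity on well-separated colonies, since a halo-negative one such as L. innocua can hide in a neighbour's halo. Selective agar can also suppress contaminants, so if you're making new master stocks, take the growth from an overnight streak on blood agar or TSA.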